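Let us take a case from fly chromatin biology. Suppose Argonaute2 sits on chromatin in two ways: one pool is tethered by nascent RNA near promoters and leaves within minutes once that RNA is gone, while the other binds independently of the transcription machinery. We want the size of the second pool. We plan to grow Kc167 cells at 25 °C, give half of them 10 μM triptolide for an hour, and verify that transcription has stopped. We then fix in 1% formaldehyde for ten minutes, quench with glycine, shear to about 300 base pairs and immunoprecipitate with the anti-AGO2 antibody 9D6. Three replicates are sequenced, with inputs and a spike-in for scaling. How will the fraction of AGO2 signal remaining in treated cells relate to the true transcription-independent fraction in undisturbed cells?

We first ask whether an hour is enough to empty the RNA-tethered pool. Triptolide inhibits the XPB subunit of TFIIH and, at 10 μM, blocks initiation within minutes. Most paused polymerases then turn over within minutes to tens of minutes, while those already elongating move away at roughly one to a few kilobases per minute. Promoter-proximal nascent RNA should therefore be largely gone well before fixation, and the AGO2 attached to it will follow.

We might worry that the drug also depletes proteins, so that we lose signal for the wrong reason. Triptolide does promote degradation of the largest subunit of RNA polymerase II, and some loss within an hour is plausible. However, the pool we want binds independently of that machinery. Removing polymerase can only help clear the pool we already intend to remove. It would matter if we were trying to distinguish tethering by RNA from tethering by polymerase, but our question does not require that.

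Loss of AGO2 itself would make us underestimate the independent pool, so we should consider how much is possible. Stopping transcription leaves existing messenger RNA available for translation, and Argonaute proteins generally persist for many hours. Even if synthesis stopped completely, an illustrative half-life of ten hours would cost us only about 7% of the protein, and continued translation makes the actual loss smaller. A substantial error would require rapid drug-induced destruction of AGO2, which we have no reason to expect.

The spike-in preserves the overall fall in signal that scaling to read depth would hide, and both halves of the culture share the same fixation, shearing and antibody. We therefore expect the spike-in-scaled signal above background in treated cells, divided by that in untreated cells, to approximate the true transcription-independent fraction, within ordinary ChIP replicate error.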